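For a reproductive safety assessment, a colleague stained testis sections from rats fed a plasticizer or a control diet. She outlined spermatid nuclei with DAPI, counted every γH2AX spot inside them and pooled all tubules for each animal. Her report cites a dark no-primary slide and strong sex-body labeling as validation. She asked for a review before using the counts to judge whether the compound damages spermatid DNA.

The counts need one more check, which is whether any spots belong to the acrosome. In mice, anti-γH2AX has been suggested to cross-react with this structure, which is pressed against the nucleus. The evidence is thin, labs differ over round spermatids, and it cannot be assumed to apply to rats. Her validation leaves the question open, because off-target binding disappears along with the primary antibody and can coexist with excellent sex-body labeling.

She should restain with γH2AX, DAPI and peanut agglutinin at about 5 µg/mL, using spectrally distant fluorophores, sequential scans and single-label controls. She should then collect confocal sections at roughly 0.3 µm intervals and read individual slices and side views, avoiding projections.

The deciding step is a stage-by-stage survey of control rats. If γH2AX never follows the granule, cap or ridge, her whole-nucleus outlines stand. At any stage where it does, she should expand the acrosome outline by the measured optical blur, allowing more axially, and exclude that volume from the nucleus.

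A round spermatid then qualifies as positive only if a focus falls within the accepted region. Twice the nucleoplasmic background over two slices is a starting cutoff, to be tuned on untreated and irradiated tissue. Cells whose signals merge are logged as unscorable. Elongating cells need mean intensity in the accepted region, with background subtracted.

She should also stop pooling tubules. Elongating spermatids make authentic γH2AX during chromatin remodeling, at about steps 9–12 in mice, so she must compare like steps using rat staging criteria.

These settings need local validation. For masked stages, the report should show each rat's values with no exclusion, the chosen margin and a larger margin, plus lost volume and unscorable cells by diet. An effect removed by masking may be acrosomal. Any remaining effect, masked or not, needs a second γH2AX antibody and a direct break assay.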